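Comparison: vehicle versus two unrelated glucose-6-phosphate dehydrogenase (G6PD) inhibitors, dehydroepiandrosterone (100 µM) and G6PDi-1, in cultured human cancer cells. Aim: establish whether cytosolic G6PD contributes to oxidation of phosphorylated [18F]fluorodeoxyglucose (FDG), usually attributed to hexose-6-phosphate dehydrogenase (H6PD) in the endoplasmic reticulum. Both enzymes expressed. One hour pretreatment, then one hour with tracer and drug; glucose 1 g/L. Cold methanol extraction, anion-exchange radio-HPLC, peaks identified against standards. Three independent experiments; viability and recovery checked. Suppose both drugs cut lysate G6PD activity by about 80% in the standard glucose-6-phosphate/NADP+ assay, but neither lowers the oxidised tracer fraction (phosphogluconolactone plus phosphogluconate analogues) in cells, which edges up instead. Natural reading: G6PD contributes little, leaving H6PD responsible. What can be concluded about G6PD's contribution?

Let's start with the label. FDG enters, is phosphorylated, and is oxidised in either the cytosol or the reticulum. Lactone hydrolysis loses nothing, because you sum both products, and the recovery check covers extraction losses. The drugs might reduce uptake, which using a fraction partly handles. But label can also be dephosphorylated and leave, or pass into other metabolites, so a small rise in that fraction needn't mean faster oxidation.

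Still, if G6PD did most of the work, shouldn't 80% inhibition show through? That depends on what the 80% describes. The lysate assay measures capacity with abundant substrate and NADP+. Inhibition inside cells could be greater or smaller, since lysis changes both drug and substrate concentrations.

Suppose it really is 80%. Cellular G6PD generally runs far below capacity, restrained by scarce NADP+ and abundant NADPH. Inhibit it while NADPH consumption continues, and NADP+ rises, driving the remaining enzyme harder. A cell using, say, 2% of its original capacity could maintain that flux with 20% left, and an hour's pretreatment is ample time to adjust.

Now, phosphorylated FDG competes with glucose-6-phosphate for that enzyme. But I've been carrying that 80% from one substrate to the other, and I should ask whether it travels. Your assay contained no FDG-6-phosphate. Swapping a hydroxyl for fluorine changes how the sugar sits in the active site, so a drug that reshapes the enzyme needn't hinder both reactions alike. Even proof that native flux had fallen wouldn't tell us what happened to the tracer.

Thinking alone won't reveal which way it goes. The experimental evidence, limited as it is, says that DHEA and G6PDi-1 can raise these products even where G6PD appears to make most of them. Nobody has pinned down why, and other labs' findings are mixed, so check it in your own system. Running the lysate with FDG-6-phosphate, plus and minus each drug, is a cheap way to look, although activity may be very weak.

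So you can't say G6PD contributes little, and you can't credit H6PD by elimination. G6PD might even dominate. I'd silence each enzyme in turn, blot for both after about three days, and repeat the same hour of labelling without drugs. Whichever loss shrinks the oxidised peak gives you the evidence for involvement that these inhibitors couldn't.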